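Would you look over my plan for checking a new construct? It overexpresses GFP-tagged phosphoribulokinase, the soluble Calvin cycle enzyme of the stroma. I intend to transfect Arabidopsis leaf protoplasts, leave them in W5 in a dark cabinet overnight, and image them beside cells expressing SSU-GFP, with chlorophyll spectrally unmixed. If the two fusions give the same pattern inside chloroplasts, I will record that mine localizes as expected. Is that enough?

A stromal pattern arises when a fusion is imported and then remains between the envelope and the thylakoids. That can mislead with an overexpressed multi-pass thylakoid protein such as SCY1-GFP, which stops there in darkness and reaches its membrane in light. Your enzyme, however, is a known soluble stromal protein, so it has arrived once it is imported. Dark incubation is adequate for confirming that, and you need no illuminated well. Go ahead as planned, and if the pattern matches SSU-GFP, record the construct as correctly localized.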